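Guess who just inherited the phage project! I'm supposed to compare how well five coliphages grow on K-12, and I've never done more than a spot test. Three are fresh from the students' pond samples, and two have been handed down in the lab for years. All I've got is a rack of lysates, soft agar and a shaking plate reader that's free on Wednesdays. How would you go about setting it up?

Congratulations! I'd use Wednesday's reader for killing curves and plaque counts for actual growth, since fast killing doesn't always mean high yield.

- Purify first. Pond lysates can be mixtures and old stocks can be mislabeled, so take all five through three rounds of single-plaque picking, keeping the originals.
- Grow fresh lysates on one K-12 strain, filter at 0.22 microns and refrigerate. LB with 5 mM each of magnesium and calcium suits most coliphages.
- Titer by spotting 10 microliters of tenfold dilutions on soft agar lawns, then count full plates with 30 to 300 plaques.
- Load 200 microliters per well of log-phase cells at OD600 about 0.1, with MOIs of 1, 0.1 and 0.01 in triplicate, plus phage-free and medium-only controls. Read every 10 minutes overnight at 37 degrees with shaking.
- For yield, infect tubes at MOI 0.01 and titer filtered samples at two hours against the input.

Repeat on three Wednesdays, comparing time to lysis and fold increase. If you need latent period and burst size, follow up with one-step growth curves.

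Note any turbid plaques, which suggest a temperate phage, and expect late regrowth from resistant cells. Handle one phage at a time with filter tips, because cross-contamination easily turns five phages into one.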